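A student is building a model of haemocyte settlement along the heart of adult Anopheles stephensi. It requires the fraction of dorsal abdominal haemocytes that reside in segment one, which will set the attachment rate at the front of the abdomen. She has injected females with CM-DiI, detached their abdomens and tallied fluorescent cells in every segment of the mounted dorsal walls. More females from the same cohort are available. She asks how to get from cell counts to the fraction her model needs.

Let A be the cells identifiable in segment one before cutting, and B those in the remaining segments. The desired fraction is A/(A + B).

Detaching the abdomen ruptures flight muscle, which absorbs CM-DiI and masks H first-segment cells. Her mounts therefore yield (A − H)/(A − H + B), which is smaller, so the model would understate anterior attachment.

H cannot be recovered from those mounts, but leaving the muscle whole removes it. She should label fresh females, chill them, count A and B through the uncut dorsal cuticle, and recompute. Deep or darkly covered cells may still be missed.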